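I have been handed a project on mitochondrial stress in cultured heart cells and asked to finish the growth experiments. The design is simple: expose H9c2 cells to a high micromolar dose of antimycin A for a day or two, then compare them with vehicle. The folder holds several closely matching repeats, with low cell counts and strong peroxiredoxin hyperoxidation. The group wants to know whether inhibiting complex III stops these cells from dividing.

My first job is to find the lot numbers. Antimycin is a mixture made by fermentation, and if these repeats share a bottle, they only tell me that the bottle behaves consistently. Another lot could leave division largely intact. The high dose does not reassure me, since it may expose other activities. Neither does the blot, because lots can oxidize peroxiredoxins alike and still differ on growth.

I need roughly three lots spanning two or more suppliers, with some old stock kept for comparison. Every run will include all of them at several doses, plus vehicle, in one serum batch. I will check oxygen consumption through the exposure, score BrdU and Annexin V/7-AAD, and turn nuclear counts into doublings with log2(final/initial). Each lot gets its own result.

I will credit complex III only if the lots agree wherever respiration is blocked, preferably with support from myxothiazol and another serum batch. Continued division under a sustained block would mean inhibition is insufficient here. Nobody has established how often lots disagree or why, so I should not call an odd one contaminated.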